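An attachment strong enough for one environment may give way when the surrounding liquid moves or changes. The specimen that reaches the detector is then no longer the one that the experimenter set out to measure.

Bacteria treated with certain antibiotics develop membrane bulges that grow and burst. Even slow perfusion pulls some bulges off, whereupon they stop growing and linger. This probably accounts for part of their longer survival under flow, an effect easily credited to whatever treatment is being perfused.

Cultured intestinal glands can lift from their dish in magnesium-free buffer, probably because their adhesion proteins depend on that ion. Losing them during washes reduces the hormone signal, as though the glands had produced less. In each example, separation from a support passes for a biological response.

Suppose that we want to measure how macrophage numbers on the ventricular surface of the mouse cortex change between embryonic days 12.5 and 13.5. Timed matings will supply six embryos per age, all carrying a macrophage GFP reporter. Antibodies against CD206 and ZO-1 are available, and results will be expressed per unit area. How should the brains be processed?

These cells have support on only one side and must endure many changes of solution, conditions under which adherent objects tend to come loose. They correspond to the bulges and glands, and histological handling supplies the disturbance. Counts will run low, and unequal losses could exaggerate or conceal the change with age. No single flow or buffer ingredient has been identified as responsible, so the remedy is physical enclosure.

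Avoid slide-mounted cryosections, in which the macrophages detach and accumulate on the glass. Embed brains in agarose with the ventricles unopened and cut 500 µm vibratome slices. Because cutting exposes the lumen, embed every slice a second time, gently adding agarose and setting it under a removable coverslip. Staining within this gel leaves numbers and locations close to those in vivo. Image GFP before and after staining to check retention, and count attached cells away from the cut faces.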